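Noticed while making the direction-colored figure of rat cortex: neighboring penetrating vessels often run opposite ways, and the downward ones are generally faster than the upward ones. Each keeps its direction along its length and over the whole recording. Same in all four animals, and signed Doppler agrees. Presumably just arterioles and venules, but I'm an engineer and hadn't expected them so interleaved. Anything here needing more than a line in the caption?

No, a line will do, because that is normal cortical anatomy. Penetrating arterioles carry blood down from the pial surface, and ascending venules return it, generally more slowly. They are interleaved because each arteriole feeds a small territory of capillaries that drains into nearby venules, typically within a few hundred micrometers. Consistent directions in four animals, backed by signed Doppler, are ample support for the figure.

For the caption, you could write: "Color indicates axial flow direction. Descending and ascending cortical vessels are interpreted as penetrating arterioles and ascending venules, respectively." That wording makes clear that you identified them by flow direction.

Label the color bar "into cortex" and "toward surface", since readers may otherwise take red and blue to mean artery and vein.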